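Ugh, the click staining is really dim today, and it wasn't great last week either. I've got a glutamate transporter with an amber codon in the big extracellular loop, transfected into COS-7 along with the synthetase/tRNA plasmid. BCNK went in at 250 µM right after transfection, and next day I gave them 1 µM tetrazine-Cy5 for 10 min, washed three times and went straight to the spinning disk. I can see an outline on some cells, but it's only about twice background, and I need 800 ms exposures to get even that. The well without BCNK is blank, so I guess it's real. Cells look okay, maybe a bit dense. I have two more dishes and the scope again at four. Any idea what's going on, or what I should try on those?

My best bet is that leftover BCNK is using up your dye, since you don't mention a washout before staining. At 250 µM, even 1% carryover exceeds your 1 µM tetrazine, and more leaks out of the cells. The blank control is reassuring, so I'd work on getting more label on.

Rinse both dishes three times now and leave them in warm BCNK-free medium for one to two hours, changing it once or twice. Just before four, rinse again and stain one dish as before. Give the other 1.5 µM for 30 minutes at room temperature, which limits endocytosis. Use a fresh dye aliquot in HEPES-buffered saline with 1% BSA, wash three times, and start with your previous imaging settings.

- If both are brighter, it was carryover, and the washout should become routine.
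- If only the second is bright, the reaction needed more dye or time. That's especially likely with a methyltetrazine, which is much slower than an H-tetrazine. Keep the stronger staining, checking it against a no-BCNK well next time.
- If both stay dim, suspect low expression, particularly if only scattered cells stain. Dense COS-7 cultures often transfect poorly, so next time transfect at 60 to 70% confluence, start with a 1:1 plasmid ratio, and give them 48 hours with fresh 500 µM BCNK, replaced after a day.

Have a look at the dye stock too, because tetrazines degrade in water or with repeated thawing while the Cy5 stays blue. For today's pictures, 2×2 binning will help, and the less crowded areas may have the best expressers.

If it's still weak, run a GFP amber reporter and blot the transporter with and without BCNK. A dim reporter points to transfection or suppression. Plenty of full-length transporter points to poor trafficking or poor labeling, which surface biotinylation will distinguish. In either of those two cases, I'd try two or three other loop positions, away from the glycosylation sites. Even exposed sites can stay mostly unlabeled on live cells, with extra dye adding little and stressing the cells. That varies between systems, so check signal and cell shape on a spare well before moving up to 5 µM.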